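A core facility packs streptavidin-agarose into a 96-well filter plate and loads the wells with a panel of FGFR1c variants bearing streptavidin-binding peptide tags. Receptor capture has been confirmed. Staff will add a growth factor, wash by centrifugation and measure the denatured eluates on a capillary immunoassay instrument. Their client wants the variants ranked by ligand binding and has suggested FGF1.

**1. What could spoil the ranking?**

FGF1 can attach directly to streptavidin-agarose, compressing the ratios between variants. The instrument cannot distinguish ligand eluted from resin from ligand eluted from receptor.

**2. What should staff do instead?**

They should begin with 5 µg FGF2 per sample, although it is more basic, and wash with buffer containing 0.3% Nonidet P-40, then PBS.

**3. How will they know it works?**

Evidence is sparse, so they should run matching wells containing only resin and FGF2. These must retain far less ligand than wild-type wells before any ranking is trusted.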